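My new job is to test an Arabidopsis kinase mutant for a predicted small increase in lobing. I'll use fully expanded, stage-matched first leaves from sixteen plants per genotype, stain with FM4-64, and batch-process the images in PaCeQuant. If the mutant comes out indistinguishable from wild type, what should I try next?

The usual worry would be unequal leaf maturity, but these leaves will be stage-matched and fully expanded. More troubling is that an object must be recognised before it is measured. If recognition fails for the most affected objects, the remainder looks ordinary. Migration assays have a comparable blind spot: cells that cross a filter and drop off go uncounted, so an effective treatment can seem inert.

My dropouts would probably be large, highly lobed cells, which PaCeQuant seems to under-detect. I could abandon a real phenotype, and extra leaves wouldn't protect me.

I'll return to the same images and choose cells without the program. Under coded filenames, I'll trace all complete, in-focus cells touching a corner-to-corner line, around 100 per genotype in each of three replicates. If plant-level differences in area, circularity and solidity disagree with the automated ones, I'll rely on the tracings.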